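Polymer chemists might reasonably assume that spare crosslinker is harmless if it is evaporated afterwards. With 1,3-diaminopropane and acetoacetate-bearing chains, though, a large excess leaves a material that softens at a lower temperature. Singly attached linkers probably close on themselves, wasting sites that should have joined chains.

In yeast, a row of repeated genes can be lengthened by nicking DNA at both ends. Choosing the most powerful nick for each end can slow or stop the expansion, possibly because the breaks interfere with repair. A strong nick with a moderate partner works better. Each process has an optimum that enthusiasm can overshoot.

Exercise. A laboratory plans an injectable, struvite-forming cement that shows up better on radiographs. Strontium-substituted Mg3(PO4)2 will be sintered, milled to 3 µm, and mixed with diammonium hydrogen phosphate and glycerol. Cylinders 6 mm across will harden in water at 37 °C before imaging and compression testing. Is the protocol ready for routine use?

Solution. A single, severe processing condition has been adopted without evidence that output is still rising there. Past an optimum, competing reactions or obstructive structures cancel the expected gain.

Fine milling matches the surplus linker and the paired strong nicks. The unproductive outcome would be the formation of dittmarite, that is, a hydrate with one water replacing struvite with six. Since the cylinders could still harden, and neither test identifies phases, their properties might be credited to a mineral that is barely present. Unlike the linker, however, fineness is not best adjusted as one quantity, because mixing two sizes improves flow, probably through better packing.

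For unsubstituted Mg3(PO4)2 in glycerol, milling finer brings no gain in conversion and can all but remove struvite. The likely reason is poor water penetration, which small specimens do not escape. Strontium could alter the balance, so run a pilot first. Prepare 13 µm powder, 3–4 µm powder and a 3:1 coarse-to-fine blend, holding salt at 20% of powder mass and loading at 2.95 g/mL. Record plateau injection force, and quantify struvite and dittmarite at three and seven days. If the trend holds, keep the powder coarse, adding the quarter of fines only where injection requires it.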